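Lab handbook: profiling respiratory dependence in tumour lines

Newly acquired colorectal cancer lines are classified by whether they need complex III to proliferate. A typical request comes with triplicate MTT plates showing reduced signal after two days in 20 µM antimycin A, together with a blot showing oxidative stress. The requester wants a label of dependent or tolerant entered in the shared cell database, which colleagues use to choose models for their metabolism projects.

1. Assemble about three antimycin lots from two or more suppliers, and log their numbers. This step matters most, because the drug is a fermented mixture and replicate plates from one vial share any extra activity it has.
2. Include every lot, a range of doses and vehicle in each run, using the same serum. Otherwise, differences between days or sera can masquerade as differences between lots.
3. Verify that oxygen consumption is suppressed throughout exposure. A generous dose and a positive stress blot do not show why growth stopped.
4. Measure EdU uptake and count nuclei, because MTT also reflects cell size and metabolism. Enter each lot's doublings, log2(final count/initial count), as a difference from vehicle. An average would bury disagreement.
5. Label a line dependent only when all lots curb growth at respiration-blocking doses, preferably with myxothiazol as independent support. Division during a sustained block by any lot shows that inhibition alone is insufficient in that medium.
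6. Retain some of each lot to test against future purchases. Lot-specific arrest is known from H9c2 cells, but its cause and its frequency in tumour lines are not established, so check each line directly.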